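One substitution turns up in every winning clone from a mutant gene library, and looks indispensable. It may do nothing. A rare starting variant can take over before selection, possibly during amplification or cloning, leaving descendants that resemble separate successes.

In mouse gene targeting, blots and sequencing can both indicate clean replacement when a duplication has kept a normal copy. Neither notices, because the untargeted chromosome supplies normal sequence anyway. In both cases, apparently separate confirmations rest on one untested assumption.

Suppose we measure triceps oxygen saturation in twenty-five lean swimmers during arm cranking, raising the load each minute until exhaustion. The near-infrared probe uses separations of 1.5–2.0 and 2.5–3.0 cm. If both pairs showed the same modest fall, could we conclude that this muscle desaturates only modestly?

Match the parts first.

| Case | What agrees | What is assumed |
|---|---|---|
| Library | Winning clones | The change was initially rare |
| Mouse | Blot and sequence | Normal signal comes from the other chromosome |
| Arm | Short and long pairs | The signal comes from muscle |

Slope methods largely cancel thin absorbers such as pigment, but fat occupies part of both sampled volumes. In the thigh it desaturates less than muscle and probably reduces both falls, even in lean people. For the triceps, an underestimate is a suspicion needing its own check.

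Agreement therefore cannot show that the modest fall belongs to muscle alone. Measure each swimmer's fat at the probe site, and fit fall against thickness for each pair. A negative slope supports dilution, whereas a flat slope over a narrow range settles nothing. Then compare total hemoglobin, taking a higher long-pair value as a sign of layering.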